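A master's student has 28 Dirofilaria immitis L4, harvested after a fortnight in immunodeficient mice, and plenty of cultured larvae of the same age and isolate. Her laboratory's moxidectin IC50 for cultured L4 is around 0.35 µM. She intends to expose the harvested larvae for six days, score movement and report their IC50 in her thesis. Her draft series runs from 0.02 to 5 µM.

**Question 1. Which concentrations should she use, and why?**

She should aim for roughly 300–1,000 times the cultured IC50, provided the drug dissolves. Host-reared larvae are likely to have a midpoint in the tens of micromolar, well beyond her draft series. Culture sustains movement without normal growth, and the resulting frailty is the likely, though unproven, cause of greater sensitivity.

She can place four larvae each in vehicle and in 0.3, 3, 10, 30, 60 and 100 µM. One dose then sits near the cultured value, while most probe the higher range. A further dose of 200–300 µM is worthwhile only if soluble.

**Question 2. What checks make the result believable?**

She should first examine the strongest solutions in complete medium for precipitate, because moxidectin has low solubility, and state all concentrations as nominal. Her vehicle wells need as much solvent as any treated well receives.

She should also assay the cultured larvae simultaneously in the same medium, adding lower doses to bracket their midpoint. Measuring length and inspecting moults will test whether the groups really developed differently. She can expect the harvested larvae to be nearly twice as long. This parallel run matters because the size of the sensitivity gap is only weakly established and cannot be assumed for other drugs, species, stages or endpoints.

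**Question 3. How should she analyse and interpret the counts?**

She should fit day-six percentage immotile against concentration C using bottom + (top − bottom) × C/(IC50 + C), then check that the observed values cross 50%. If they all fall short, the IC50 is reported as exceeding the highest usable concentration. A curve lacking its upper plateau supports only an approximate value.

Even a hundredfold increase would not by itself show resistance or predict failure in animals. It would show why hits from culture need confirming on host-reared larvae before candidates are chosen.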